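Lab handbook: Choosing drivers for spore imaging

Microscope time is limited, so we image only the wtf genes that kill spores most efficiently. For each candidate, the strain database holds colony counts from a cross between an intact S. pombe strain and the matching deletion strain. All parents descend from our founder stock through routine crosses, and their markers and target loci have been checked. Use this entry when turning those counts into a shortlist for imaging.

Most people would simply rank genes by transmission, but that can discard strong drivers. Gene conversion during routine crosses can turn a paralog into an antidote, pushing transmission toward 50%.

1. Identify each driver's closest paralogs, especially antidote-only ones, because these are the likeliest suppressors.
2. Sequence them completely in both actual parents, using unique flanking primers, because shared ancestry guarantees nothing and band sizes miss substitutions.
3. Look for driver-derived tracts, and repeat affected crosses with verified stocks, because sequence alone cannot prove suppression.
4. Rank only then, so that scores reflect the drivers themselves.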